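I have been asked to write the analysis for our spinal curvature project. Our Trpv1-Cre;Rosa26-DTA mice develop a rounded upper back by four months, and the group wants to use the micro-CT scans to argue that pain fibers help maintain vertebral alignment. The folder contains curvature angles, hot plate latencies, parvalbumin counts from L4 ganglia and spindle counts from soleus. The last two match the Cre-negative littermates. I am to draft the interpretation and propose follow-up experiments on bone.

The phenotype is in the trunk, yet both proprioceptor controls mainly describe the leg. That matters because proprioceptors differ in gene expression according to their muscle target. Some that supply back muscles and contact median motor column neurons express Trpv1 in the embryo, so our Cre could have killed them.

Would L4 have shown it? Pooled loss equals the subtype's share times the fraction killed. Back-type cells are about a tenth of proprioceptors there, so losing half would lower the count by 5%. At mid-thoracic levels, where their share is about 60%, the drop would be 30%. Soleus would look normal regardless.

Before planning bone work, I need the following from ablated mice and littermates.

1. I will count parvalbumin neurons per ganglion at T6-T9 and L3-L4 separately, adding Runx3 to distinguish them from parvalbumin-positive skin afferents.
2. I will stain erector spinae and soleus for VGLUT1 and neurofilament, then count innervated spindles and tendon organs in matched regions. I need absolute numbers, because percentages overlook spindles that never formed.
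3. I will stain thoracic and lumbar cord for VGLUT1 and ChAT, scoring boutons on motor neuron somata and proximal dendrites separately in the median and lateral columns.
4. If the counts are unclear, I will pair parvalbumin with in situ probes for Tox (back) and Gabrg1 plus Efna5 (limb), first testing these developmental markers in adult controls.
5. I will cross the driver to a reporter and use the labeled fraction of proprioceptors at each level to estimate the expected loss.

Fewer back endings and median column boutons, with their limb counterparts intact, would mean I cannot assign the curvature to pain fibers alone. It would not prove that proprioceptor loss bends the spine, which remains unestablished. For now, my draft will describe the curvature and leave its cause open.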